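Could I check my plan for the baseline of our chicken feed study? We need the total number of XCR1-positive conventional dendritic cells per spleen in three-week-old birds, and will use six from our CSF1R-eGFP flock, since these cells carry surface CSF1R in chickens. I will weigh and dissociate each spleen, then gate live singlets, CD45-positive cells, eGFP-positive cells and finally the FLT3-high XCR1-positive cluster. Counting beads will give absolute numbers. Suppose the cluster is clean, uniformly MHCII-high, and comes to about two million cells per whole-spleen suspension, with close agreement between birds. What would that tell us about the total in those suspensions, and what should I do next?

The quantity wanted is all XCR1-positive conventional dendritic cells, whereas the quantity counted is those that also pass an eGFP gate. The justification for equating them is surface CSF1R, but the receptor and the reporter have different origins. One comes from the endogenous gene, the other from an inserted construct with selected regulatory elements. Such a construct can be dim or silent in part of a population that carries the protein, depending on maturation state or integration site.

None of the proposed signs of success tests that equivalence. A clean, uniformly MHCII-high cluster supports the identity of the retained cells, but says nothing about those discarded one gate earlier. Six birds of the same age and line would probably lose a similar fraction, so close agreement is expected even with a substantial undercount. Nor does two million validate itself by seeming plausible.

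The other concerns are weaker. Dissociation can leave dendritic cells behind, but the question is explicitly about the suspensions, so that does not invalidate this count. Erratic bead pipetting would tend to show up as scatter. Macrophage contamination is unlikely to be large in a distinct FLT3-high, XCR1-positive cluster. Indeed, those two markers identify the population well enough that eGFP is unnecessary, and the excluded events will already be in the acquired files. Recovering them requires no further birds or reagents.

Read two million as the eGFP-positive count and a lower bound on the total in those suspensions. Reporter-negative dendritic cells are a real risk, although I cannot say how many there are. Regate the same files from live CD45-positive singlets directly to FLT3-high XCR1-positive cells, without requiring eGFP, and use that bead-corrected number as the baseline.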